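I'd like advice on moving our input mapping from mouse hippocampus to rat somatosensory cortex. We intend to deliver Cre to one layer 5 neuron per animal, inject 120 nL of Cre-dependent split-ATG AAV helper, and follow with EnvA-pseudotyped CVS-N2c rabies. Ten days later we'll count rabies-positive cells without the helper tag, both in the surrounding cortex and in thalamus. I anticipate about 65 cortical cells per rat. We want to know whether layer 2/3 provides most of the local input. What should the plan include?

The detail that stands out is that your few dozen local cells will sit right around the helper injection. In mouse dorsal hippocampus, about 50 nL of this kind of helper leads to as many as 20 or so rabies-labelled cells there even without Cre. They have no clear tag staining and so get scored as inputs. The likely cause is a leak of TVA receptor sufficient for viral entry, with too little tag to detect. How large this background is in rat cortex at 120 nL remains unknown, so you need your own figure.

1. Begin with a few rats that receive no Cre but get the same helper and rabies lots, doses and coordinates. Collect them at ten days too, because labelling in Cre-injected brains grows with time.

2. Stain and score them exactly as you will the others, keeping cortical counts near the injection separate from distant counts.

3. Examine the thalamus specifically. Medial entorhinal cortex stays clean after mouse hippocampal injections, but that does not vouch for your distant region. In experimental rats, also look for the tag in thalamic cells, since some AAV serotypes enter axons and could create starters there.

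4. Take the highest local control count, and treat any experimental count at or below it as indistinguishable from background.

5. Subtract that maximum from both the layer 2/3 count and the local total. If 39 of 65 cells were in layer 2/3 and the maximum were 25, the share would go from 60% to 14 of 40, or 35%, leaving a majority unsupported. Use this figure only to test the claim, as it is not a validated estimate of connectivity.

If the controls are negligible beside your counts, count as usual. If they show thalamic labelling, control for background there as well. If they show substantial local labelling only, leave the thalamic counts alone and claim a layer 2/3 majority only if it survives the subtraction.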